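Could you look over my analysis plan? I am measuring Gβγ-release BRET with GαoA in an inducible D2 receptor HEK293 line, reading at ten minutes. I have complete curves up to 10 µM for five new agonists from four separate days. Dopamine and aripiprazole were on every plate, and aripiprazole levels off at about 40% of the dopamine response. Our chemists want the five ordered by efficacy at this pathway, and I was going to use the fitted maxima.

Your fitted maxima will do the job. They become uninformative when D2 couples so efficiently to GαoA that even weak agonists saturate the sensor. In that situation aripiprazole climbs to the same height as dopamine. Yours stops at about 40%, so your cells have room to distinguish partial agonists.

1. Subtract the vehicle signal and express each response as a percentage of the dopamine maximum on the same plate.
2. Fit each day's data to a logistic concentration-response curve, leaving the top free.
3. Average the four maxima for each compound and calculate confidence intervals.
4. Order the compounds by those means, testing differences with a correction for multiple comparisons. Leave the order open wherever two cannot be distinguished.
5. List the EC50 values separately as measures of potency.

Report the induction conditions and read time alongside the ranking. Labs get mixed results on how amplified this assay is, so keep checking that aripiprazole stays partial in future batches. The present data need no further modelling to answer your chemists' question.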